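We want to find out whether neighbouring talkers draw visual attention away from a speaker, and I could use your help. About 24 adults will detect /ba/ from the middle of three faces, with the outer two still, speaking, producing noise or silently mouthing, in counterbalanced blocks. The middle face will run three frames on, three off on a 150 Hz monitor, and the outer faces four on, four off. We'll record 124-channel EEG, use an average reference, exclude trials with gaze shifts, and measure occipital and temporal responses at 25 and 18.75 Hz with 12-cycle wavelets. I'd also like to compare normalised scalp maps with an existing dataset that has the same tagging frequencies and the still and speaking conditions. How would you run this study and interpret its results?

I'll begin with what frequency tagging needs. It was developed with simple flickering lights and patterns, and relies on regular contrast changes at stable retinal positions. Faces switched fully on and off provide that, given your gaze control, and mouth movements are mostly much slower than either tag.

Could the display deliver the wrong frequencies? At 150 Hz, six frames give exactly 25 Hz and eight give 18.75 Hz. Occasional dropped frames would slightly weaken the responses, but changing their scalp distribution would take a sustained error, which would show as displaced spectral peaks. Nothing suggests one, and a routine photodiode recording covers it.

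I also wonder about leakage between tags. Twelve-cycle wavelets have spectral standard deviations of roughly 2.1 and 1.6 Hz here, so the 6.25 Hz separation leaves only about 1% amplitude leakage or less.

I'd run it as planned, matching sound levels between speech and noise and comparing each tag with itself across conditions. A weaker 25 Hz response with a stronger 18.75 Hz response and poorer detection would indicate visual attention moving to the neighbours. The same pattern during silent mouthing would show that visible articulation suffices, while poorer detection with unchanged tags would favour auditory masking or later interference. For the existing dataset, I'd match electrodes, reference and normalisation, then compare still and speaking maps at each frequency. Similar maps would support a reproducible spatial pattern, while unnormalised amplitudes would show the attention effect.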